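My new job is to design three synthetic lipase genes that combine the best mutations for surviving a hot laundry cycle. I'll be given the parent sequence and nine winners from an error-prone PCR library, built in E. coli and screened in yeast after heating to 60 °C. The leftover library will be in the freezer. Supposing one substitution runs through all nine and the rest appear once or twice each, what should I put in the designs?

Most people would rank by count and build all three genes around the top substitution. But it could have filled the library before anyone applied heat, with the rarer changes supplying most of the stability. The parent sequence can't settle that. I'll thaw the pool used for screening and sequence about four random clones. If the substitution is there too, I'll call it probable background and look first at what differs among the nine. I'll test it and my other candidates singly against a sequence-verified parent, then base the designs on measured gains in heat stability.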